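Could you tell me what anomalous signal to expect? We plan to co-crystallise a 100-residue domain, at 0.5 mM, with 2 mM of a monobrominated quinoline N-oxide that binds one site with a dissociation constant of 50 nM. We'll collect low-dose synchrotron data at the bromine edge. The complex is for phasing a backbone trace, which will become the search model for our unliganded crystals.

Most people would ask about occupancy, but a fourfold excess of so tight a binder should fill the site.

What made me pause was a sensitive compound in an intense beam, since a measurement can rearrange what it observes. The oxygen of a quinoline N-oxide can end up on a ring carbon, apparently during exposure. Anyone interpreting the ligand's contacts has to find that atom in omit density first.

You, however, only need the ligand to hold a bromine in place. Both isomers carry it on the same carbon, and only the protein goes into your search model, so migration wouldn't change your answer.

Expect Bijvoet differences of roughly 3% of the amplitudes, from one ordered bromine among about 800 protein atoms. Collect, phase and trace as you normally would.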